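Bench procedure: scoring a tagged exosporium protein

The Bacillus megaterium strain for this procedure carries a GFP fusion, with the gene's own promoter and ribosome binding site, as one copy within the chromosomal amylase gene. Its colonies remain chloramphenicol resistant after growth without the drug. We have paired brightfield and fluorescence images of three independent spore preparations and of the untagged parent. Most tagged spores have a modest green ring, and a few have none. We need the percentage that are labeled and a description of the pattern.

A hasty reading would dismiss the few dark spores as a plasmid artifact and send you off to rebuild a suitable strain. That concern applies when a fusion is expressed from a replicating plasmid, where many spores can be dark despite marker retention above 99%. This fusion is already present as one chromosomal copy. Go ahead with the ordinary count on the images you have.

1. Set a positive threshold from the untagged parent, using images taken at matching settings. Spores have some background fluorescence, and a modest ring must be judged against it. Modest brightness is normal for a single copy.

2. Select a few hundred spores from each preparation in the brightfield images. Making the selection there gives faint and bright spores the same chance of inclusion.

3. Transfer the selections to the fluorescence images and score every one. Keep the dark spores in the total, because they are part of the result.

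4. Calculate p = fluorescent spores / n, where n is the number selected, and attach the standard error sqrt(p(1 − p)/n). As an arithmetic example, p = 0.95 with n = 300 gives a standard error of about 1.3 percentage points.

5. Present all three preparations and their mean. Their spread captures differences between batches that the counting error leaves out.

6. Classify the labeled spores by pattern, such as complete ring or partial ring, and report those shares separately. How often the fusion is seen and where it sits are different questions.

7. State the result as the fraction of spores with detectable fusion. A small dark remainder is compatible with a good integrated reporter, for which labeling above roughly 90% is a reasonable expectation. That guide has a narrow basis in one species, so report your measured value as it stands.

No plasmid retention assay, correction factor or additional strain is needed.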